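In chromosome orientation FISH (CO-FISH) on Drosophila testis squashes, the usual fixative of 45% acetic acid/2.2% formaldehyde gives hybridization signal without BrdU incorporation, an observation that rests on bench experience rather than a measured comparison. It is therefore unsafe to assume that every signal reflects removal of the BrdU-containing strand.

Fix instead in 13% acetic acid/4% formaldehyde for 4–5 minutes. This is a workable recipe rather than a proven optimum, and it gives scorable sister-specific signals.

Feed BrdU for 16–18 hours, swell testes in 0.5% sodium citrate for 5–10 minutes, and fix. Squash, freeze in liquid nitrogen, remove the coverslip, dehydrate, dry and rehydrate. Treat with RNase A (37°C, 15 minutes), postfix in 4% formaldehyde, dehydrate and dry. Stain with 0.5 μg/ml Hoechst 33258 for 15 minutes, irradiate (365 nm, 5400 J/m²), and digest with 3 U/μl exonuclease III (37°C, 15 minutes). Wash, incubate in 50% formamide/2x SSC for 10 minutes, and dehydrate. Denature 1.5–3 μM probes (72°C, 5 minutes), chill, hybridize (37°C, 16 hours), wash and mount. Include 1 mM EDTA in reagents, except just before and during the magnesium-dependent digestion.

Hoechst plus UV nicks BrdU-substituted DNA, and exonuclease III digests from those nicks, exposing the parental strand. A possible explanation for the false signal is that strong acid breaks DNA, letting the enzyme attack either strand. Alternatively, acid may partly denature weakly crosslinked chromatin, letting probes bind without digestion. Less acid and more formaldehyde would probably help in either case.

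If your system differs or the recipe fails, process BrdU-free samples with both fixatives beside a BrdU-labeled positive control, adopting the 13% recipe if only it is blank, or either if both are blank and labeled samples work. If both give signal, omit exonuclease III, then look for sources of nicks if the signal disappears, or for denaturation, residual RNA or nonspecific binding if it persists.

The artifact is known from CO-FISH with rDNA intergenic spacer probes in testes expressing Upd to enrich germline stem cells. The 45% fixative works for ordinary heat-denatured DNA FISH. Other loci, tissues, species, methanol/acetic acid spreads, intermediate acid concentrations and other fixation times are untested, so treat the artifact as possible there.

By default, fix CO-FISH squashes in 13% acetic acid/4% formaldehyde for 4–5 minutes and run a BrdU-free control alongside.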